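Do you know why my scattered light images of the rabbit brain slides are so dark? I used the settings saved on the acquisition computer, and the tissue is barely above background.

My best bet is that the saved exposure is too short for your slides. Settings for thick, wet sections or sections still in paraffin can badly underexpose thin dewaxed or resin-mounted ones. Increase exposure in doublings until white matter reaches about 70% of full scale at the brightest illumination angle, keeping gain low.

If that doesn't separate tissue from background, check these in order:

- The display may be misleading you. A 12-bit image looks nearly black on a 16-bit scale, so inspect pixel values and rescale.
- Too little light may be getting through. Check LED power, center the beam on the section, open the aperture and remove leftover filters or polarizers.
- Stray light may be swamping the signal. If a frame with the LED off looks similar, darken the room. If blank glass glows only with it on, clean the slide and shield the lens from direct light.
- The mountant may match the tissue's refractive index too closely. Try illumination slightly nearer the camera axis, or mount a spare section in PBS.
- Dewaxed, unstained paraffin sections scatter very little, especially in gray matter. If that's what you have, scan a recut with the wax still on. Staining only partly restores the contrast.

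The quickest way to separate these is to image a slide that worked before, using the saved settings. If it's dark too, suspect the rig or display. Otherwise, it's your preparation.

Dim sections can still map well, so test the corpus callosum, and any gray matter you need, before remounting anything. Retake dark and diffuser images once you've settled the settings.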